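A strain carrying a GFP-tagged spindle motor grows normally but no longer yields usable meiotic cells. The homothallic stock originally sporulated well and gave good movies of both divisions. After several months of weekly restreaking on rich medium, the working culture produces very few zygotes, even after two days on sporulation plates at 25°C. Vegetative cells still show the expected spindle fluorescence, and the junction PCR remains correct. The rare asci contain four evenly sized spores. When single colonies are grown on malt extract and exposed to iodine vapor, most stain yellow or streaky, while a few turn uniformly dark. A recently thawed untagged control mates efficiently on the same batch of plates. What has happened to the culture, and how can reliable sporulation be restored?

Your culture has most likely been taken over by mating-type variants. Rearrangements at the mat region turn h90 cells heterothallic (yellow with iodine), while poor switching gives streaky colonies. Both accumulate during serial passage, and the tag is unlikely to be responsible.

Thaw the original stock, or recover a uniformly dark colony. Iodine kills cells, so pick from an unstained replica. Restreak on malt extract for three to four days at 25°C, confirm uniform staining, abundant asci and spindle GFP, then freeze at −80°C. Start each experiment from that stock.

If dark colonies keep producing mostly streaky ones, cross the tag into your fresh h90 control and choose iodine-dark, GFP-positive progeny.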